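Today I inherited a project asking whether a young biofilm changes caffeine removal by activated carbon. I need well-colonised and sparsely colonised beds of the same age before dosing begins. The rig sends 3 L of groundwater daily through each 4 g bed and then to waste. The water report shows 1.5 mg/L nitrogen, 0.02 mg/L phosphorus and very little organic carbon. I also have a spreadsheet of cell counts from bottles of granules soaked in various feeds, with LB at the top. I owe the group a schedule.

Most people would take LB from the top of the spreadsheet and let the beds grow for several weeks. That could leave me with too little contrast to detect any effect on caffeine. Bottles favour a complete medium because their nitrogen and phosphorus run out. My beds receive fresh minerals constantly, and in that setting well-retained sucrose can give several times more biofilm.

First I will total the delivery, using concentration × flow × time ÷ dry mass. Eight days at the present setting provides 9 mg nitrogen and 0.12 mg phosphorus per gram. The 100:10:1 molar C:N:P rule suggests 1.2 mg and 0.26 mg for 10 mg substrate carbon. That probably overestimates demand, but raising every bed to 7 L daily is easy and brings phosphorus to 0.28 mg. I will not recirculate, because reused water adds no new minerals.

Next I will shake each 4 g portion with 200 mL of sterile 0.48 g/L sucrose at room temperature for 24 hours. I am passing over glucose, which desorbs readily, and acetate, which barely sticks. The decrease in dissolved organic carbon concentration, multiplied by volume and divided by dry mass, should show close to 10 mg carbon loaded per gram.

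Then I will rinse briefly, pack the beds and let the groundwater inoculate them, with unloaded beds in parallel. Around day eight I will sonicate granules and count cells by flow cytometry per dry gram. One extraction may release under half of them, so every sample gets the same treatment.

Caffeine dosing should start then, because the difference shrinks after the peak and is largely gone in two months. Both the timing and the feed ranking come from one water source, so I will check them first with small sucrose and LB beds. My conclusions will apply to an early, low-diversity community, which may behave differently from a mature filter.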